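At least one cationic aggregation-induced emitter, a distyrylanthracene iodide salt, dissolves at 0.1 mM in 1 M ascorbic acid and makes no detectable hydrogen with platinum under light. With 25 mM sodium iodide added, it aggregates, glows much more brightly, bleaches less and makes hydrogen. The aggregates are the active catalyst. It is tempting to assume that such a concentrated donor solution will salt the dye out by itself, but that assumption can make you discard a working photocatalyst.

Ionic strength alone does not predict activity. At 0.3 mM in acetate buffer, the dye's iodide and hexafluorophosphate salts drive photo-oxidation, while its chloride, bromide and nitrate salts barely do. Ascorbate might dissolve the dye by replacing its counterion, but this is unproven. The dye could simply be too dilute to assemble, since at 0.1 mM it is also dim and nearly inactive in acetate.

Either way, induce assembly deliberately. Add 25 µL of 1 M NaI per mL of final mixture to 0.1 mM dye in 1 M ascorbic acid at pH 4, with about 8 µM platinum as 3 nm particles. Purge with nitrogen and stir under white light at 100 mW/cm². Form the aggregates quickly and do not anneal them, because heating to 95 °C and cooling overnight cuts hydrogen output roughly tenfold. Even without annealing, the apparent quantum yield stays well below 1%. This iodide dose is not necessarily the best, and partial inhibition of platinum by iodide remains possible.

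Iodide is not the only trigger. In other media, the dye's chloride, bromide and nitrate salts assemble with enough of the matching sodium salt. With 0.9 M NaCl, the chloride salt at 0.5 mM makes hydrogen peroxide in oxygenated MOPS buffer under light. Raising the iodide salt to 0.4 mM switches on photo-oxidation in acetate. These routes are unproven for hydrogen production.

Other dyes can behave differently. At least one tetraphenylethylene bearing carboxylic acids aggregates in ascorbic acid and makes hydrogen without iodide. Some other assemblies reportedly work better as extended crystals, so compare preparations before ruling out annealing for another dye.

With other cationic aggregation-induced emitters the benefit is unproven, but include a salted sample by default. Prepare two vials at working concentration in your actual donor solution. Give one 25 mM NaI and the other an equal volume of water, then compare glow under ultraviolet light, scattering and activity. If salt improves activity, keep it. If not, leave it out, and if that leaves the sample dim and clear, try hexafluorophosphate, concentrated NaCl or more dye.

Do not reject such a dye until you have tested it as aggregates in the real reaction mixture.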